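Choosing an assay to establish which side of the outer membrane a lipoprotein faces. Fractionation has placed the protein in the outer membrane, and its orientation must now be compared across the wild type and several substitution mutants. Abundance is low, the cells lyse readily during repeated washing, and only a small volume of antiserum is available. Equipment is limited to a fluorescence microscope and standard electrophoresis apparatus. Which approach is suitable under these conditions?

I would use proteinase K accessibility on intact cells, read by Western blot. It needs little washing, lets you compare all the mutants on one or two gels, and allows the diluted antiserum to be reused.

Harvest fresh cells once at about 3,000 g and resuspend gently to an OD600 of about 2 in PBS with 5 mM MgCl2, which stabilises the outer membrane. Pilot the wild type with 0, 50 and 200 µg/mL protease for 30 minutes at room temperature. Then run each strain untreated, digested intact, and digested after lysis with Triton X-100 and EDTA. Stop with 5 mM PMSF and boil promptly in sample buffer. If the signal is weak, TCA precipitate the whole reaction before loading.

Loss of the band from intact cells indicates surface exposure, provided a protease-sensitive periplasmic control survives. Check that control in every strain, since mutants may differ in leakiness. Loss only after lysis suggests the protein faces the periplasm, while survival in both means it resists the protease and the test is uninformative. Compare the fraction remaining across three independent cultures.

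To save serum, probe just the relevant membrane strip overnight at 4°C in a sealed bag with 1 to 2 mL of diluted antibody.

If the protein resists digestion, fall back on immunofluorescence, fixing before any washes and staining in 20 µL drops. Compare intact and permeabilised cells, with a deletion strain and a periplasmic control, because signal will be low and fixation can open the membrane.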